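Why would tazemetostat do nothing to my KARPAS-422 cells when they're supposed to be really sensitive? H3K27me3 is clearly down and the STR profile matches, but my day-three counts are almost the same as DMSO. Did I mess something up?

Probably not. Day three is simply too early for tazemetostat. The mark falls first, while the changes in gene expression and growth take longer, so KARPAS-422 usually separates from DMSO around days 4 to 7, with stronger effects by days 10 to 14. Your H3K27me3 result shows that the drug is working.

- Run 14 days with DMSO and a dose series from about 1 nM to 10 µM.
- Count viable cells every three or four days, reseeding at the same density in fresh drug so controls keep growing.
- Record the split factors and plot cumulative growth.

If your current cultures are healthy, just carry them on. I'd only try a fresh cell vial and drug stock if 1 µM still does nothing by day 14.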